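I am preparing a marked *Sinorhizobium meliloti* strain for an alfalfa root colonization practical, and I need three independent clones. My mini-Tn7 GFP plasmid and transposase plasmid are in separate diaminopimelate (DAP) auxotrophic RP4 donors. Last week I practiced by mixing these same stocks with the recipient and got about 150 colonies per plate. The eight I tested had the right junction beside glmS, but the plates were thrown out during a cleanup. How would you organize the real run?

Repeat what you did last week. Some Alphaproteobacteria do need more: in wild-type *Rhodobacter sphaeroides*, two RP4 donors can produce no integrants, and recovery improves with an additional conjugal helper or with tnsABCD expressed beforehand in the recipient. Your practice run shows that delivery and insertion already work well with your exact strains. A helper would add a culture you do not need, and a resident transposase plasmid would add construction and curing.

Grow the recipient and both donors, wash away the antibiotics, and use the same proportions as before. Set up three separate mating spots on agar with DAP, since colonies from a single spot could be siblings. Keep your previous time and temperature, then resuspend each spot and plate on selective medium without DAP.

Restreak a couple of colonies from each mating, confirm the junction by PCR, and check fluorescence. Freeze one verified clone per mating straight away. Before the practical, compare their growth with the parent in the medium the class will use.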